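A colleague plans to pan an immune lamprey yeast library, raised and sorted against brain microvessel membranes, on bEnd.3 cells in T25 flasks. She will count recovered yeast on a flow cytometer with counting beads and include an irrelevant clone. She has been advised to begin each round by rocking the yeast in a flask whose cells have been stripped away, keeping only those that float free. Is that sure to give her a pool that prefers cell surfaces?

Without that flask, she could beat her control and never see a preference for matrix. Such pools can start with about threefold greater recovery on dextran sulfate-treated matrix than on the cells that follow, and counting by cytometer does nothing to change what yeast stick to.

Yes, she should do it. With this procedure, recovery can swing to more than tenfold in favor of cells within three rounds. That isn't guaranteed, and its advantage over cell panning alone has never been measured.

She should treat roughly 90% confluent flasks with 5% dextran sulfate (about 500 kDa) for 4–6 days, decellularize without enzymes, and check for retained matrix. At 4°C, she should block one alongside an ordinary confluent flask for 30 minutes in PBS with 1% BSA. About 2.1 × 10⁷ induced yeast then rock on the matrix for two hours. Unbound yeast, collected in two washes, go directly onto cells for two hours, followed by three washes and recovery.

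I recommend proceeding with this step in every round from the first, and counting the fraction recovered from both flasks each time.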